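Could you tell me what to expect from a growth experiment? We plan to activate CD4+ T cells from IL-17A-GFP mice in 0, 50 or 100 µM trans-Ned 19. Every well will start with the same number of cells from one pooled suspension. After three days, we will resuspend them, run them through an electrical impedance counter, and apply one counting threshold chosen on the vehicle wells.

Variation between mice needn't concern you within this run, since all wells share one pool.

What catches my eye is a vehicle-based threshold applied to cells holding a fluorescent drug. Whatever else registers in a measurement window gets counted as target, as when broad background in fecal NMR spectra inflates metabolite peaks. On a flow cytometer, trans-Ned 19 can push negative cells into the GFP gate even with the UV laser off, which calls for a treated GFP-negative control to gate each dose.

That error requires an instrument that detects light. Yours senses electrical resistance as cells pass through an aperture, so neither the drug's glow nor GFP registers. Keep your single threshold, provided it is low enough to include small, unactivated cells, and expect partly reduced expansion at 50 µM and essentially none at 100 µM.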